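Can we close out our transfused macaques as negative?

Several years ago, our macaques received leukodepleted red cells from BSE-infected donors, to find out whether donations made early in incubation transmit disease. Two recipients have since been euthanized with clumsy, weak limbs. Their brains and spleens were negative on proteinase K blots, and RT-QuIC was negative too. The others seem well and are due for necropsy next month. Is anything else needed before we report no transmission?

Yes, you need spinal cord histology. Transfused macaques can develop spinal disease without classical vCJD, and amplification assays can miss most such cases. Unless you find another cause, your two weak animals are at least suspected cases.

Record limb and tail strength in the survivors now. From every recipient, and from age-matched controls given uninfected blood, take brain with brainstem, spleen and the whole cord with dorsal roots. Divide brain and spleen between fixative and freezer. Fix most of the cord, covering neck, thorax and lumbar levels, since lesions can be segmental and blots negative. Blot brain and spleen, immunostain all fixed tissue for prion protein (PrP), and grade lesions blind against the controls.

Abnormal PrP at any site means infection. Unexplained signs or excess lesions alone mean suspected atypical disease, which may need bioassay of frozen tissue. Write "no infection detected" only if signs, lesions and abnormal PrP are all absent and cord was examined.

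The macaque evidence comes from few animals, so it cannot predict how many cases you will find.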